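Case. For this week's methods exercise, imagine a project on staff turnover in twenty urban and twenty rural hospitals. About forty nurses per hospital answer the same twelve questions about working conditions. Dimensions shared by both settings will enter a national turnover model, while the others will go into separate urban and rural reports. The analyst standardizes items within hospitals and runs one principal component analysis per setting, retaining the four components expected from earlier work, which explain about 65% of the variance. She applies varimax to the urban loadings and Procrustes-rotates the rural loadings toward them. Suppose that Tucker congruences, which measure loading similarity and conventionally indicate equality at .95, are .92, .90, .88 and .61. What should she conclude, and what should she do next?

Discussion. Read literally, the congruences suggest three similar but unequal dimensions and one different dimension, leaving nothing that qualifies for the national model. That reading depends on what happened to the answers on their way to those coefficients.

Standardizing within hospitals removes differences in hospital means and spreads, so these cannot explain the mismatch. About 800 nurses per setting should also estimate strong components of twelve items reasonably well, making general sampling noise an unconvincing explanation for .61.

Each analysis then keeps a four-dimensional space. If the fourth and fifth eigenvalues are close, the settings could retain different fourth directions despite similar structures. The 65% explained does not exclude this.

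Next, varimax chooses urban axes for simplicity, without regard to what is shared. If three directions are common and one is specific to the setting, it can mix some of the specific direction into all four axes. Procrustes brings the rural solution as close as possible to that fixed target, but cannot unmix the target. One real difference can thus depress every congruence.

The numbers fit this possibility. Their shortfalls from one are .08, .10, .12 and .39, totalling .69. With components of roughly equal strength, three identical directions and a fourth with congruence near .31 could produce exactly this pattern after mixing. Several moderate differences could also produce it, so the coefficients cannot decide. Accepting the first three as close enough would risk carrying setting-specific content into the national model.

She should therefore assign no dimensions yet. Would rotating both solutions toward each other settle it? That would reduce the mixing, but each space was estimated separately and has absorbed its own noise. Exactly shared directions would still match imperfectly, and she would again need a similarity cutoff that they might miss. What the national model requires is that one set of loadings describe both settings about as well as separate sets do, and she can measure that directly.

She should fit a simultaneous component model to all forty hospitals, with common loading columns constrained to be identical and the remaining columns estimated by setting. With four components in total, she can move from none common to all four common and plot the explained variance. Constraining a shared dimension should cost very little, whereas constraining a distinct one should cause a clear drop. She should keep the largest number of common components before that drop. Repeating the series with five components will show whether the retention boundary affects the answer.

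Three common components and one specific component would not surprise me, though the present coefficients cannot establish it. She should rotate the common and specific blocks separately so that they are not mixed again, then use the former nationally and the latter in the urban and rural reports.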